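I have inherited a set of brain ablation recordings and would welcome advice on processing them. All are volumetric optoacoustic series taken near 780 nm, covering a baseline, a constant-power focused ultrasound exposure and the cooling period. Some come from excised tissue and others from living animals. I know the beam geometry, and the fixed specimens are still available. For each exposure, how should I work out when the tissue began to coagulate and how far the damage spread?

Your images are formed when absorbed light generates pressure, with an amplitude set by fluence, absorption and the Grüneisen parameter multiplied together. That last quantity grows with temperature, which explains the initial brightening. Once brain coagulates, however, it scatters more strongly, and less light probably reaches the middle of the lesion. The focal trace can reverse well before the ultrasound stops, while nearby tissue levels off above it. Neither peak brightness nor an accelerating rise is then a dependable guide. Base your analysis on where the heating curve breaks off.

Start by taking each voxel's median B over about 10 s of baseline and rescaling its signal S to (S − B)/B. Set aside voxels that go down from the very beginning, as likely limited-view artifacts, but preserve any that go up first.

Next, pool the traces in nested ellipsoidal shells centered on the focus, initially 0.25–0.5 mm thick. Their radius is r = √(x² + y² + (z/h)²), where z is the beam direction and h is axial focal width divided by lateral width. The time at which the innermost average reverses is your likely onset.

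Then fit every shell with A(1 − exp(−t/τ)) over the exposure only. Including cooling would make healthy tissue appear to reverse too. Call a shell damaged if it clearly exceeded noise, its climb was interrupted, and R² is under 0.95. Where motion disturbs the live recordings, ask instead whether its most negative slope passes −5% per second.

Finally, put the border inside the outermost damaged shell, and quote the two volumes that V = (4/3)πhr³ gives at its inner and outer limits.

Results elsewhere are mixed, the slope rule is barely tested, and the onset times are unverified. Section your specimens to calibrate both cutoffs, and check that unsonicated areas show no drift. Expect only rough ranges, especially beside vessels, and a depth limit of 1–2 cm.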